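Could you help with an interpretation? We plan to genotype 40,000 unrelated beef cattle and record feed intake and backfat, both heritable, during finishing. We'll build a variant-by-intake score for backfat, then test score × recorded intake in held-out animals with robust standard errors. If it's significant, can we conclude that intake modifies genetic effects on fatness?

Your product includes a measurement that could itself respond to the outcome. Whenever a predictor contains what it is meant to predict, it can succeed by construction, and will do so again in fresh data.

Fatness might alter how appetite variants act. Intake would then contain g × backfat, where g is a genetic value. Your scan would pick up those variants, and the product would contain roughly g² × backfat. The coefficient would be biased upward, which robust errors can't correct, and you could report the interaction backwards.

So multiply the interaction score by an additive polygenic score for intake, after confirming that it predicts intake. Keep recorded intake and the additive and interaction scores for backfat as main effects. Check calibration and power by simulation on your cattle genotypes. Then swap the traits, repeat both scans, and correct for both tests. Your direction is supported if it alone is significant and the reverse test had reasonable power.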